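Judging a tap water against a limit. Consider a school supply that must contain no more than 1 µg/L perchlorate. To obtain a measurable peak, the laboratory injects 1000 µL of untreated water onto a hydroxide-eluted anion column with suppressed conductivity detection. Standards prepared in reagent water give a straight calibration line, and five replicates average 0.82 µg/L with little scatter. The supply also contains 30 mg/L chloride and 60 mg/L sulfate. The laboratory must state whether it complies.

Compliance cannot be judged until recovery is known. Enlarging the injection also loads more major anions, whose tail deforms the perchlorate peak. Even unremarkable tap water can consequently read 30–50% low near 1 µg/L while giving excellent precision. The proportional loss is greatest for large volumes and small concentrations.

To measure it, fortify a perchlorate-free water of similar anion content at the limit and at 5 µg/L. Inject several volumes and calculate:

Recovery = fortified-water area ÷ area of an equal reagent-water standard

Estimated concentration = reading ÷ recovery

The recovery must match the sample's matrix, volume and level. Here, any value below 82% puts the estimate over the limit, and 60% would imply about 1.4 µg/L. Such a result is reported as a probable exceedance, pending mass spectrometry or matrix-matched calibration.

Routine work should use a sufficiently sensitive volume with 85–115% recovery. Otherwise, barium/silver/hydrogen-form cartridges can remove the interfering anions, although reporting below about 1.5 µg/L needs its own validation. Because findings differ among laboratories, readers should establish recovery on their own instruments.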